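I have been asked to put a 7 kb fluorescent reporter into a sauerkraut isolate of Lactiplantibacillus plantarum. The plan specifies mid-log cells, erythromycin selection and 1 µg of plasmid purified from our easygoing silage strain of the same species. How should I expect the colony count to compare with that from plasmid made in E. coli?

My instinct says higher, but that assumes that one strain's mark of ownership is honoured by another. Restriction and methylation vary within species. The wrong marks can leave vulnerable sites open, and probably invite cutting by methylation-dependent enzymes too.

The silage strain's pattern might thus be useless or harmful in the sauerkraut isolate. I cannot predict a gain, and could wrongly blame the reporter for a loss.

For bifidobacteria, same-species methylation can be worse than none, and plasmid should come from dam⁻ dcm⁻ E. coli unless the donor is recipient-derived or verifiably matched. I can only suspect that here, so I will make that unmethylated preparation too. I will test 1 µg of each in triplicate on one batch of sauerkraut cells, include a no-DNA control, and keep the silage donor only if it wins.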